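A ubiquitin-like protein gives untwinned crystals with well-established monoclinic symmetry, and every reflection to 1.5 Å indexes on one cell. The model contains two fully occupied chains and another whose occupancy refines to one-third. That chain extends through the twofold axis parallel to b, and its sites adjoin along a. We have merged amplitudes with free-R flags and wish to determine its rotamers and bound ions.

Ordinarily one lowers the contour, but this reveals the chain and its equally strong mate together.

Suppose instead that an ordered density ρ holds chain, mate and vacancy in three successive cells, without clashes and obeying the same space group. The observed density is

ρobs(r) = [ρ(r) + ρ(r + a) + ρ(r + 2a)]/3.

This averaging cancels every supercell Fourier term whose first index is not divisible by three. The measurements therefore reindex as (3h, k, l), with a′ = 3a, and only the missing terms can separate the molecules. Hence you must extend the existing free-R flags to all unmeasured reflections, so that REFMAC5 substitutes calculated values in the 2mFo−DFc map.

Build the chain once at full occupancy. The ordered chains must survive averaging unchanged, so regenerate their translated copies each round and apply NCS restraints.

Because the separating terms come from the model, validate geometry and assign difference peaks chemically. Practical experience is limited, so check R-free and residual density after collapsing to the original cell at 0.33 occupancy and refining once. Deposit that model.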